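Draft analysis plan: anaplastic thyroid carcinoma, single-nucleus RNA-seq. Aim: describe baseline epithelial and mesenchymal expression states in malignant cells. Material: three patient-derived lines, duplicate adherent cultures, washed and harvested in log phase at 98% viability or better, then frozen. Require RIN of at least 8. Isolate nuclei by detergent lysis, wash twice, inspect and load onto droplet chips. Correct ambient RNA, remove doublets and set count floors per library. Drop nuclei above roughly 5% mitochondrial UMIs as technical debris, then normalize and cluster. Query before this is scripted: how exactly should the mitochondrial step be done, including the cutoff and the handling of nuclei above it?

What does a mitochondrial read mean here? Nuclei don't transcribe mitochondrial genes. So I read those counts mainly as attached cytoplasm or ambient RNA. A high fraction points to a poorly stripped nucleus or a nearly empty droplet.

Could the filter remove a real population? Dying cells should be rare in log phase cultures at 98% viability. They also aren't the target. What about mitochondria-rich cells? Some thyroid tumours are oncocytic, and such a line could carry over more mitochondria. But nothing here suggests that origin. Detergent and two washes should also remove most of the excess.

Could epithelial and mesenchymal cells strip differently? Possibly, since their cytoskeletons differ. But I have no good reason to expect either state to sit above 5% in washed, inspected nuclei. Clean preparations usually fall well below that. I'm fairly confident the ordinary filter is safe.

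How would I script it? I'd count both intronic and exonic reads, then call nuclei. For each barcode, I'd divide UMIs from mitochondrially encoded genes by total UMIs. Should I use raw or corrected counts? I'd use raw counts, because ambient correction can hide the carryover I want to measure. The corrected counts then serve for expression analysis.

Does each library need its own cutoff? I don't think so. With values near zero, an adaptive threshold can discard good nuclei. I'd simply record the fraction removed per library, so a poor isolation is visible.

Go ahead as drafted. Use a fixed 5% cutoff across all six libraries, and drop nuclei above it before normalization and clustering. I see no need to rescue them or regress on mitochondrial fraction.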